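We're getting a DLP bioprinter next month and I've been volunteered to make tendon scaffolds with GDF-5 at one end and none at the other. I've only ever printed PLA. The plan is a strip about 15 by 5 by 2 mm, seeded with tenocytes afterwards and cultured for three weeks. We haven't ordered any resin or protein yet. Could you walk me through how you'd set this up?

I'd print the strips without protein, wash them, then load GDF-5 at one end. A DLP vat holds one resin at a time, and filling it with growth factor is expensive. Depending on the resin, radicals from curing may also damage or trap much of a dilute protein.

- Order GelMA resin matched to your printer's wavelength, methacrylated heparin to help retain GDF-5, about 100 µg of protein and an ELISA. A typical 405 nm recipe is 10% GelMA, 0.5% LAP initiator and 0.05% tartrazine, with 0.1 to 0.5% heparin added.
- Start with 100 µm layers and test exposures of 5 to 30 seconds. Keep the vat near 37 °C, since GelMA sets when cool, and notch one end for identification.
- Wash in sterile PBS for a day or two.
- Reconstitute GDF-5 as directed, usually in dilute acid, because it dissolves poorly at neutral pH. Dilute just before use and let the blotted end absorb about 0.5 µg in 10 µL.
- Seed about 100,000 tenocytes per strip, allowing two hours for attachment. They will stay mostly on the surface unless you print channels.

The main risk is GDF-5 reaching the other end through the medium. First, cut cell-free strips into thirds on days 1, 7 and 21 and assay extracts. If it spreads, change medium more often or tether it covalently. Include blank and uniformly loaded strips in the cell experiment.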